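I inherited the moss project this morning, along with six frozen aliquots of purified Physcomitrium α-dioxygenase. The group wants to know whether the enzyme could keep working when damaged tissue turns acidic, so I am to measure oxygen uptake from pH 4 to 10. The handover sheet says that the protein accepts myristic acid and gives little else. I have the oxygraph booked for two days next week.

The decision that matters most is what I buffer with. Six pH units make a universal cocktail tempting, but this family can be badly inhibited by phosphate and by some sulfonates, including PIPES and reportedly HEPES and MOPS. If that inhibition shifts with protonation, rescaling won't remove it, and I could blame acidity for a loss my own reagents caused. MES and TAPS are unvalidated relatives, so they can wait too.

First I'll make 0.2 M stocks, one per pH, titrated at 25 °C. Per 100 mL, I need 1.64 g anhydrous sodium acetate with HCl for pH 4–6, 2.42 g Tris base with HCl for pH 7–9, or 1.50 g glycine with NaOH for pH 9–10. Each gets diluted twofold in the chamber.

My benchmark will be Tris at pH 7 with 2 mM myristic acid and 1% (v/v) Triton X-100, without which rates would be considerably lower. Then I'll collect replicate initial slopes at every pH, doing pH 9 in both Tris and glycine.

I need pH readings going in and coming out. Capacity is 2.3 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). That gives only about 12 mM per pH unit for acetate at 6 and 17 for Tris at 7, though it should cover turnover of roughly 0.25 mM oxygen.

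Neither holds pH 6.5 well. If I want MES there, I'll first spike rising concentrations into the benchmark, keeping pH and ionic strength matched, and drop it if rates decline by more than my replicates vary. So few homologues have been checked that I can't assume how moss behaves.

Finally, I'll graph the buffers as distinct series, preserve any step at the overlap, and recheck any sharp peak in another buffer. My report must also say that fatty acids dissolve poorly at low pH, so slow rates there could partly mean less available substrate.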